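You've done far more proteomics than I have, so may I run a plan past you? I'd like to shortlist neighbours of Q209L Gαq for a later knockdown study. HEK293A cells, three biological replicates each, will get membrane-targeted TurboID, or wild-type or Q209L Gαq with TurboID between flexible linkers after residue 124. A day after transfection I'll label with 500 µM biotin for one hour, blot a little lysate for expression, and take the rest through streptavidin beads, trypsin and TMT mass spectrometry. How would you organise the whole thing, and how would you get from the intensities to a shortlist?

My first thought is whether Gαq will tolerate a 35 kDa insertion, since the comparison fails if the fusion can't signal. Residue 124 lies in a helical-domain loop region that accepts fluorescent proteins and luciferases, away from the switch regions and main effector surface. With flexible linkers and both termini free, I'd expect it to work. A quick SRE reporter or IP1 comparison would confirm that, but I wouldn't redesign it.

Next I wonder what else could raise a protein's intensity. Unequal bait expression or labelling could shift everything twofold, which the blots and normalisation should reveal and largely handle. A day of Q209L signalling will also raise some proteins' abundance. That should affect particular hits without undermining the screen, so I'd save input lysate to check them.

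I'd prepare each replicate as a matched set of all three constructs, adjusting DNA for similar expression. After the biotin hour, I'd wash thoroughly in cold PBS so free biotin doesn't compete for beads, lyse, and blot for both bait and biotinylation. Equal protein amounts would go onto excess streptavidin beads, followed by salt, carbonate and urea washes, digestion in a TMT-compatible buffer, and one plex containing all nine samples.

For analysis, I'd identify proteins at 1% FDR, require two unique peptides, and discard contaminants, endogenous biotin carboxylases and heavily co-isolated spectra. I'd log-transform, median-normalise, check that bait levels are comparable, and fit moderated tests with replicate as a block.

My shortlist would require roughly twofold enrichment of Q209L over membrane TurboID at 5% FDR. I'd then rank by Q209L over wild-type, treating about 1.5-fold with statistical support as activation-favoured, since TMT compresses ratios. Proteins enriched with both baits would form a second tier. I'd look for PLCβ, TRIO or GRK2 as reassurance, with Gβγ favouring wild-type, and take ten to twenty neighbours whose enrichment isn't explained by input abundance into knockdown.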